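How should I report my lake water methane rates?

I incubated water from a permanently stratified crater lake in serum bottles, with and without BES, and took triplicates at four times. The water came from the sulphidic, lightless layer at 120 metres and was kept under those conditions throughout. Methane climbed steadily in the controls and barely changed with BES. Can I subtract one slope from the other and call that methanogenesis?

Your water was sulphidic and dark from collection onward, which makes this an anoxic incubation with no photosynthesis. The subtraction is appropriate.

People are wary of it when bottles hold oxygenated water in the light. There, BES can increase methane production by other routes, perhaps involving phototrophs, so the difference between treatments mixes inhibition with stimulation. Those conditions are missing from your experiment, and the nearly flat treated series is what ordinary inhibition of methanogens looks like.

Fit methane concentration against time, with treatment and a time-by-treatment interaction in the model. If the bottles have a headspace, include that gas and express the total per litre of water. The interaction gives you the difference between slopes and its confidence interval. Report control minus BES as the BES-sensitive methanogenic rate, together with both original slopes, the dose and the temperature.

Any methanogens that escaped inhibition would make the estimate slightly low. It describes the deep layer you sampled, so label it with that depth.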